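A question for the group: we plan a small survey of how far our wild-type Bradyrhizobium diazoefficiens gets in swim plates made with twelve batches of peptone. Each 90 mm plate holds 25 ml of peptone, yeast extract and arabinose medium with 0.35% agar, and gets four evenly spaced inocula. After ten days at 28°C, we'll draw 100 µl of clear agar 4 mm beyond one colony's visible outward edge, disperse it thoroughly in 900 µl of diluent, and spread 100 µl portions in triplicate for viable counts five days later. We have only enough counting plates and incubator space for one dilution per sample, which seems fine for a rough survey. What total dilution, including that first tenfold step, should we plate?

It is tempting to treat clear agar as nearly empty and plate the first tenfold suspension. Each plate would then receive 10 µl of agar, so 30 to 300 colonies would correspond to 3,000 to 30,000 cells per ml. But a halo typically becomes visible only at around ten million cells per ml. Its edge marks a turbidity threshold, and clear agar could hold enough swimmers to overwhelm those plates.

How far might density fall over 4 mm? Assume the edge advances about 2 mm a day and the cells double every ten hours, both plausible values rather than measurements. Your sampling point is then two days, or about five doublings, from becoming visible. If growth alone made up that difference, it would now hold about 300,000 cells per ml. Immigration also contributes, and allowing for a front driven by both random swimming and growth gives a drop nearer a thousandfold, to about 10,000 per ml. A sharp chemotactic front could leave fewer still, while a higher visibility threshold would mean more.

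Those estimates share assumptions that I have not tested. They treat all the cells as one population whose density falls exponentially ahead of the front, and they borrow a visibility threshold that may be too low for a thin, hazy gel. If some cells swim ahead without multiplying much, the speed of the visible edge says little about their number. The calculation therefore cannot choose the dilution, and recognising that does not reveal how wrong it is.

Only counting such plates has settled this, and the result is much higher than either estimate. For this species, clear agar 4 mm beyond the edge contains about ten million CFU per ml. How much of the discrepancy comes from advance swimmers and how much from poor visibility remains unknown. At that density, 100 µl of a hundredfold dilution would give about 10,000 colonies, while a ten thousandfold dilution gives about 100.

I would plate a total dilution of 1:10,000, making three more transfers of 100 µl into 900 µl after the first suspension. The figure is a rough guide from a narrow range of conditions, and your peptones may shift it. Spotting 20 µl of each dilution from one sample onto a single spare plate would show whether the range is right and guide any repeat.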